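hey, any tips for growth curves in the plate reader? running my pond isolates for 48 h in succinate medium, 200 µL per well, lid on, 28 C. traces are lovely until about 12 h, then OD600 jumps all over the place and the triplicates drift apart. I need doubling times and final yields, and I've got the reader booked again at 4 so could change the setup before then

My best bet is condensation on the lid, followed by clumping or biofilm, which is common in pond isolates. Check the old plate if you have it. Lid droplets or jumpy blanks point to condensation, while steady blanks with flakes or surface films in the cultures point to clumping.

Before 4, coat the inside of the lid with 0.05% Triton X-100 in 20% ethanol for about 30 seconds, drain it and let it dry fully in the hood. Prewarm the plate and medium, and set the lid 1 to 2 °C warmer if the reader allows. Fill the outer wells with sterile water to limit evaporation, and include medium blanks. Drop to 150 µL for better aeration and less splashing, and shake continuously, reading every 10 to 15 minutes.

If some isolates still clump, grow them in shaken flasks and take yields from thoroughly resuspended samples, or from total protein if they won't disperse. Measure yield soon after the plateau, diluting to below about OD600 0.5.

Your existing traces may already give you doubling times. Plot the natural log of blank-corrected OD against time, fit the straight stretch before 12 h, and divide 0.693 by the slope.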